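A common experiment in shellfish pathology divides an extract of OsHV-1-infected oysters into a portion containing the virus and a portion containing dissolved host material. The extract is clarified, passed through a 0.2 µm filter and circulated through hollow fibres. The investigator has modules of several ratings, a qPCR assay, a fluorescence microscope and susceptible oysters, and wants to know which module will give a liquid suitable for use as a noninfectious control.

A membrane has a range of pore sizes, and its rating is nominal. Some virions may therefore cross even when their diameter predicts complete retention.

Let the feed contain C genomes per microlitre, and let p be permeate concentration divided by feed concentration. An oyster injected with V microlitres of permeate receives D = C × p × V genomes. The log reduction is log10(1/p).

At 750 kDa, p can be around 0.05, which is only 1.3 logs. A dose of millions becomes a dose of hundreds of thousands. Mortality levels off at high doses, so both can kill about equally well. Because neither the rating nor p tells you whether D is harmless, the choice must rest on the infectivity of the permeate. The procedure follows from this.

1. Take 500 kDa as the starting candidate. Tighter membranes probably remove more of the host protein you want.
2. Pass about 10 ml through 750, 500 and 300 kDa in turn, concentrating tenfold at each stage and sending the permeate onward. Save samples throughout.
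3. Return fractions to the starting volume with virus-free seawater so that concentrations are comparable.
4. Run qPCR and calculate log reduction and D.
5. Count SYBR Gold-stained particles on 0.02 µm filters by epifluorescence. Counts of the same order as genome copies argue against free DNA, although phages also stain.
6. Follow survival in susceptible oysters given each fraction, feed or seawater. Regard qPCR-positive permeate as infectious until this test shows otherwise, and refilter or lower the cutoff if it kills.

Support for 500 kDa is thin, and a membrane placed second in a series receives an already depleted feed. Check the permeate again if you filter homogenate directly. Survival does not prove that virus is absent, and dose differences may matter more with weak feeds, resistant animals or bath exposure.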